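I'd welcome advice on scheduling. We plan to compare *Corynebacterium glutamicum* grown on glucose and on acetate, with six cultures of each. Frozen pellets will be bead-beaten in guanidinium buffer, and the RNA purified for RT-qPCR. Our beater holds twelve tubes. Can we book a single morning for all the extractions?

The timetable hinges on whether you can smash these tough cells open. Pounding breaks long molecules, so it is a poor choice when their length must be preserved. Genomic DNA from this species can end up at 2–8 kb. Getting 20 kb instead takes three and a half hours in detergents with Zymolyase, which perhaps helps through the protease it contains alongside its glucanase.

You, though, are collecting RNA, for which mechanical lysis is adequate, and you have no use for long chromosomal DNA. Book the morning. Beat all twelve tubes together, keeping them cold, then purify and treat with DNase as you normally would.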